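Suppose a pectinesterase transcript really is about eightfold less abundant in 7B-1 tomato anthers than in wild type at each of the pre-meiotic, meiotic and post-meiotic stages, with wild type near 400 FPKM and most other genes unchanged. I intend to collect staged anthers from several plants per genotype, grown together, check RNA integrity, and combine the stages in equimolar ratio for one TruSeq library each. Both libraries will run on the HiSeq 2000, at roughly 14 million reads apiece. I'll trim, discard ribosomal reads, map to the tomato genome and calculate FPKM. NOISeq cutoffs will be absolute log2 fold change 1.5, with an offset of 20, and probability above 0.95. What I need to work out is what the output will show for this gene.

FPKM scales a gene's fragment count by transcript length and mapped library size, and an equimolar pool averages its abundance over the three stages. Since the reduction is eightfold at every stage, pooling preserves it, giving about 400 FPKM in wild type and 50 in 7B-1. Assuming a 1.5 kb transcript and 10 million mapped fragments, that is roughly 6,000 counts against 750.

Could sampling or preparation of a single library per genotype obscure this? Counting error is only about 4% on the smaller number, and library variation for an abundant transcript is typically tens of percent. Length and GC biases are largely shared, and the mostly unchanged transcriptome keeps normalization stable. None of this approaches eightfold.

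Adding the offset gives 70/420, a log2 fold change of about −2.6, compared with −3 without it. That comfortably passes the 1.5 cutoff, and the large absolute difference should put the probability above 0.95 against NOISeq's simulated technical replicates. The output should list this pectinesterase as clearly downregulated in 7B-1.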